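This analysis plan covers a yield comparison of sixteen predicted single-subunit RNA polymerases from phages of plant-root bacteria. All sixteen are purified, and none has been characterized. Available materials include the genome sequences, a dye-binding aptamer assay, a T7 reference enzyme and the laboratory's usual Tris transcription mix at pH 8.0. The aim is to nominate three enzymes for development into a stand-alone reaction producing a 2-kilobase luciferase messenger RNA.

The usual mix was designed for T7, whereas the candidates' pH preferences are unknown. Related enzymes can have a sharp maximum near 6.5 and deliver only about a sixth to a half of that output in standard buffer. A series ending at 7.0 can overlook most of the difference. No candidate will therefore be ranked or excluded until it has been tested at 6.5. Support for such optima is still sparse, so each enzyme's preference will be established directly.

Templates will carry a consensus promoter built from motifs ahead of several genes in the matching genome. This avoids the truncation risked by copying a fixed stretch before the capsid gene.

The primary screen will compare pH 6.5 and 7.5 at 37 °C, with spare wells assigned to 6.0 and 8.0. Cooler reactions will take priority only where a phage's habitat suggests them.

Tris has little buffering capacity below 7 and will be replaced by 40 mM MES for 6.0–6.5 and HEPES for 7.0–8.0. We will verify pH at incubation temperature after adding NTPs and magnesium. One pH will be run in two buffers to expose effects of buffer identity.

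Candidates with low but detectable activity will receive a pH 6–9 series in increments of 0.5, widened if the maximum falls at either end. Promoter, temperature and magnesium adjustments will follow.

Fluorescence will be read after dilution into a common neutral dye solution, so that reporter chemistry does not distort the curves. Relative activity will equal the candidate's maximum blank-corrected signal divided by T7's maximum.

Nomination will depend on the 2-kilobase product, since rankings can change with length. We will multiply purified RNA mass by the intact fraction from denaturing electrophoresis. If the RNA is destined for cells, we will also compare double-stranded RNA content, with a T7 control at the same pH.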